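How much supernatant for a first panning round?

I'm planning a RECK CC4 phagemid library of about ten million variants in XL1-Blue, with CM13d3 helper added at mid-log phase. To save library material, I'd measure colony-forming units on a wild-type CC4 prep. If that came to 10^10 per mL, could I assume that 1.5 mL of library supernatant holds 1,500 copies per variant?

No. Superinfecting F-positive cells such as XL1-Blue with CM13d3 gives CC4 libraries several logs less phage than wild type, so your estimate would be far too high.

Purify the library plasmids and electroporate them into DH5alpha already harboring CM13d3, which gets you back to roughly 10^10 to 10^11 colony-forming units per mL. Collect thirty million transformants to keep about 95% of equally abundant variants. Grow overnight at 32°C with ampicillin and kanamycin, then titer the library supernatant itself on TG1. Divide 1.5 × 10^10 by that titer and pan that many mL.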